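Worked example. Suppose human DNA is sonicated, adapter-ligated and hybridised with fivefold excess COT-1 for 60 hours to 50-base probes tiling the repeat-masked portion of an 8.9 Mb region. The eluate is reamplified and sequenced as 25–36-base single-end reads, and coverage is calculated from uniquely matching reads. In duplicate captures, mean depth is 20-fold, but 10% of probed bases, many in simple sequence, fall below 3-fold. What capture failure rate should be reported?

The telling detail is that only uniquely matching reads of 25–36 bases count towards coverage. A read that short from simple sequence often matches several places and is discarded, however well its fragment was captured. Repeat masking removes recognised repeats but does not guarantee that every remaining short stretch is unique. With many gaps lying in simple sequence, this could explain a substantial share of the 10%. Duplicate captures cannot resolve it, because both pass through the same filter. Real losses are also plausible, since extreme base composition impairs hybridisation and amplification.

To separate these, simulate reads of the same lengths evenly across the region and align them to the whole genome with identical settings. Bases that remain poorly covered cannot be assessed with these reads. Recalculate low coverage among the remaining bases, and use longer or paired reads to examine the rest.

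Report that 10% of probed bases had under 3-fold unique coverage. A capture failure rate cannot be given until the unmappable bases have been separated out.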